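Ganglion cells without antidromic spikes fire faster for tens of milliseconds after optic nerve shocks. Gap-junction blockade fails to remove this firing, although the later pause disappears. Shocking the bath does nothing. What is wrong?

Possibly nothing is wrong. My best bet is that you have two effects: a pause that needs gap junctions, probably through coupled inhibitory amacrine cells, and early excitation that coupling alone is unlikely to explain, since losing the pause suggests the blocker acted. The bath control argues against current spread, but neither it nor absent antidromic spikes establishes a network origin. I would test each phase separately and consider these explanations for the excitation, roughly in order.

- Nerve stimulation may briefly raise the cells' intrinsic excitability. This is plausible but unproven. Try raising potassium to 13 mM, replacing sodium, and see whether more cells are excited while the fractions with antidromic spikes or pauses hold steady. That is only suggestive, since potassium also affects the network.

- The excitation may be chemical, perhaps through ganglion cell axon collaterals. Add 20 µM NBQX and 50 µM D-AP5 on top of the gap-junction blocker. Reversible loss supports a glutamatergic step, although these drugs also lower background drive, so check that the cells can still fire.

- Coupling may be only partly blocked. A pause that takes several steps could fail before direct coupling between ganglion cells does. Allow 20 to 30 minutes in 100 µM meclofenamic acid, and check that the millisecond peaks in neighbouring cells' cross-correlograms disappear. These blockers have side effects, so confirm the loss of the pause with a second one.

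- Antidromic spikes may be hidden in the artifact or misassigned from other units. Inspect the raw traces and try a collision test, triggering shocks just after spontaneous spikes. Re-sort or exclude any doubtful cells.

- Potassium released by the axon volley may depolarize nearby cells, particularly if you use trains. This should survive synaptic blockade and build with pulse number. Use single, weaker shocks to limit it.

Start with the rasters you already have. Fixed latencies with submillisecond jitter suggest antidromic spikes, while a broad hump fits either raised excitability or synaptic drive. Then run the glutamate blockers, monitoring antidromic spikes in other cells to show that the nerve is still being recruited.

If the firing survives, try low-calcium, high-magnesium solution to suppress chemical transmission generally. Loss only at that stage suggests another transmitter, possibly from centrifugal fibres, especially in birds or fish. If it persists, patch a responding cell to look for the underlying current or a lowered threshold after shocks. Meanwhile, treat the pause as your better evidence of circuit feedback.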